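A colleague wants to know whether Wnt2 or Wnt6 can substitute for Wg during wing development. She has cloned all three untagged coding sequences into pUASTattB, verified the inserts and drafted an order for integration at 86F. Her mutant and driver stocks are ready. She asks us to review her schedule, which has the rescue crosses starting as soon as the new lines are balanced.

Most people would send that order and reinject any failures. Yet untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill injected animals without Gal4, probably through hsp70 leak, leaving nothing to cross. Larger batches, dilution and cooling may all fail. She should first move all three inserts into one gypsy-insulated UAS backbone, keeping one landing site so the rescues are comparable. Experience varies, and plain pUASTattB has yielded working Wg lines, so she should compare larval and pupal survival against a harmless construct before fixing any dates.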